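Dear Tomas,

A heart attack patient who dies in an American emergency department may be billed as an outpatient, while in Germany that death normally enters the inpatient records. Comparing those records flatters the system that leaves such deaths out.

Similarly, ethanol can extract a smaller share of dye from treated biofilms than from controls, concealing stronger staining. The mechanisms are unrelated, but in each comparison one group loses more before the counting begins.

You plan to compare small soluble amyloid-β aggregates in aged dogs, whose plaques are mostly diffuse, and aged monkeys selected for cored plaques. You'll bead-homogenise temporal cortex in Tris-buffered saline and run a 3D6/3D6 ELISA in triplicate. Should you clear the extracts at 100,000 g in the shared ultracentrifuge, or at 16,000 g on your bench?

Your spin sets the admission rule, and identical rules can treat groups unequally. The monkeys' cores should drop out like the unrecorded deaths, while crumbled canine plaques may be counted, inflating the dogs' score. Since you want neither deposit, aim to exclude both instead of recovering the remainder.

Use 100,000 g. In aged mice, loose-plaque tissue can lead at 16,000 g yet trail at the higher force, probably because homogenisation releases plaque fragments. For your species that remains a suspicion. Assay portions of a few extracts after each spin, see whether the dogs lose a larger share, and report plaque type and force beside every ranking.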